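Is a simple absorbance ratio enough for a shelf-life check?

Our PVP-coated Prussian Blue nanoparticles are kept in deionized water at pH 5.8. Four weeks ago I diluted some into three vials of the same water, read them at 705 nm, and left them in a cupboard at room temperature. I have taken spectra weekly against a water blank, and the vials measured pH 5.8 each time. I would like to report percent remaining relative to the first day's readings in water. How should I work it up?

Yes, your first readings in water are the right reference.

A water reference causes trouble when the particles are then assayed at a different pH. Transfer into pH 7.4 buffer, for example, shifts the band to shorter wavelengths and lowers it by roughly 20% within seconds. That is a reversible equilibrium, and counting it as decomposition exaggerates the loss. In such an experiment, 100% has to be the sample in that same buffer, read immediately after mixing.

Your stock and samples share the same water, and the pH stayed at 5.8. There is no pH change to produce that step, so go ahead with the ordinary calculation.

1. Take the absorbance at 705 nm from every spectrum, keeping that wavelength for all dates.
2. Subtract the corresponding water blank, unless the instrument already did so.
3. For each vial, calculate percent remaining as 100 × A(week n) / A(first day), using that vial's own starting value. Apply no further correction.
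4. Average the three percentages for each week, and plot the mean and standard deviation against time.
5. Look over the full spectra for a rising baseline, and inspect the vials for sediment or a lower liquid level. Scattering from aggregates, settling and evaporation can all alter a reading without any decomposition.
6. Report the medium, pH, temperature, dilution and dark storage alongside the result.

Describe the result as retained absorbance, which is a proxy for intact material. It covers the four weeks since dilution and cannot reveal damage that the stock had already suffered. It also applies to the conditions you used, since rates may differ in warmer or much more dilute samples.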